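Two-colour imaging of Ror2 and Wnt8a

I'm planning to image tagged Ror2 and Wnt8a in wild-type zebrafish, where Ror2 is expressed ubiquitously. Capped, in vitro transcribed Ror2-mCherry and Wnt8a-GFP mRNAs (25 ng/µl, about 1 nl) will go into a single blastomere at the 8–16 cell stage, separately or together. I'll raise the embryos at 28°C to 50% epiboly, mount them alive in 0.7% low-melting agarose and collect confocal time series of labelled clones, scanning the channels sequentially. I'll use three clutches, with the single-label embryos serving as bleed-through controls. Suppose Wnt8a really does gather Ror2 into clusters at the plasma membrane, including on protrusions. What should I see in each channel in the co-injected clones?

I start with what the microscope detects, which is mature GFP and mCherry. There are about four hours between injection and 50% epiboly, enough for a useful fraction of both to mature, although red will lag. Endogenous Ror2 is invisible, so could it take up the Wnt8a and hide recruitment? It would have to largely exclude the tagged receptor from clusters. With injected mRNA concentrated in one clone, I expect tagged receptor to be a substantial share of the total, so competition should at most reduce contrast.

I also wonder whether the dose could make the embryos abnormal, since Wnt8a affects patterning and excess Ror2 disturbs cell movements. The injection delivers about 25 pg to one of 8 to 16 cells, a modest, mosaic dose, and imaging comes before most convergence and extension. Local signalling and protrusion numbers may shift, but erasing the clusters would take serious disruption of the cells or their membrane trafficking, which is unlikely here.

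Could something else produce matching spots? Sequential scanning and the single-label embryos cover bleed-through. Membrane folds can brighten a receptor signal, but they should also appear with Ror2-mCherry alone. Without recruitment, I would expect the red pattern to be much the same with or without added Wnt8a, with no consistent enrichment beneath green puncta.

Given real recruitment, I expect the green channel to show discrete Wnt8a-GFP puncta on the membrane and along protrusions, often at their tips. The red channel should show a membrane outline with brighter Ror2-mCherry clusters at many of those same positions, and the paired spots should move together over time. Red should be more punctate than in Ror2-only clones, where endogenous Wnt may cause a little clustering. Some green-only spots, particularly secreted ligand outside the clone, and some shared internal vesicles would also fit.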